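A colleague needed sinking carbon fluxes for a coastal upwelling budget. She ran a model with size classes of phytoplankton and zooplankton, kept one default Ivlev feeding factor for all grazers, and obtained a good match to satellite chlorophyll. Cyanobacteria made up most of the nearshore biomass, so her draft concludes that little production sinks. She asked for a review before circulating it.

The low export may be an artifact. An identical low-prey refuge for all grazers can make tiny cells displace diatoms while chlorophyll looks right. Rerun with feeding thresholds that increase with grazer volume V (µm³): T = 0.012·V^0.27 mmol C/m³. Subtract T from each grazer's total preference-weighted prey, floor the result at zero, and calculate ingestion from that excess. Small grazers can then thin the cyanobacteria while diatoms accumulate. This scaling remains experimentally unconfirmed, so compare both runs with observed nearshore group biomass before recalculating export.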